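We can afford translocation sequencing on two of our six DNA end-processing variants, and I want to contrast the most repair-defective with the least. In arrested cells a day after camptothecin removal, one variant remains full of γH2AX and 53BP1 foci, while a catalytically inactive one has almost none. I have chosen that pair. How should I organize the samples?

Confirm the pair before paying for libraries. Both markers can vanish from a genotype whose breaks persist, so your mild comparator could be the most defective variant. Evidence for such reversals is limited, so test your own panel.

Run neutral comets on all six variants, wild type and a null control at washout and 24 hours, in three independent experiments. Set apoptotic comets aside, subtract vehicle from treated mean tail moment, and choose the extremes at 24 hours. Then sequence replicate treated and vehicle cultures of that pair.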